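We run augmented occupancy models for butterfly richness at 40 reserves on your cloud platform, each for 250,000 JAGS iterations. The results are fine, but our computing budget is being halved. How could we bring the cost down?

My best bet is to shorten the runs, since 250,000 iterations may be well beyond what you need. I'd try these in order on three representative reserves, comparing richness medians and intervals with your existing results.

1. Stop on diagnostics. Check how early your saved chains reach R-hat below 1.01 and an effective sample size of about 1,000 for richness and the community parameters. If 100,000 iterations suffice, you've saved 60%. Thinning saves storage but little computation. Keep an iteration cap, because with a Beta(0.001, 1) inclusion prior and almost no species missed, the inclusion indicators may switch so rarely that richness R-hat stays high even in long runs. At those reserves, judge the community parameters separately and report any sticking in the richness traces.

2. Trim the augmentation. Runtime scales roughly with the total number of species, so set each ceiling comfortably above the posterior's upper tail and remove the excess.

3. Collapse repeat visits. If detection has no visit-level covariates, one binomial count per species and site gives the same posterior with far fewer nodes.

4. Pay only for what you use. Each JAGS chain uses one core, so run three chains in parallel on a small instance that shuts down afterwards. Use discounted interruptible instances if available, and refit only reserves with new data.

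If slow mixing really does demand long runs, sum out the latent states in NIMBLE or Stan. That often helps considerably, but takes some rewriting, so compare cost per effective sample on one reserve before converting the rest.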